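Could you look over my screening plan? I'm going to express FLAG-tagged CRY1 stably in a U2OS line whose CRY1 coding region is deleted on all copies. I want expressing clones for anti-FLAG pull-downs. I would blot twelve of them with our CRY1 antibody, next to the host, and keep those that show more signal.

Keeping clones with extra CRY1 is standard, but it can miss working lines in hosts with their own CRY1, where total protein can end up below the parent's despite target repression. Your host's gene is deleted, leaving no starting level to fall below, so a specific band confirms expression.

Go ahead as planned. Load equal protein from the twelve clones and the host, and probe for CRY1 and actin. Keep clones with a band of the expected size that the host lacks, and expand those for your pull-downs.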